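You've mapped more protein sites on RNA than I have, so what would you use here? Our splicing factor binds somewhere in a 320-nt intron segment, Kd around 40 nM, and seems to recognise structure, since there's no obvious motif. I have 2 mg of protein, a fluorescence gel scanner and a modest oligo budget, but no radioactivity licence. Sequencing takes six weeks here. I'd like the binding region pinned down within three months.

I'd use fluorescent gel shifts to find a minimal fragment, then footprint it, all on your scanner.

Transcribe the full segment and about six overlapping 100 to 150 nt pieces from PCR templates, using predicted domains only as a rough guide to boundaries. Label the full-length RNA at its 3′ end using periodate and a dye hydrazide. With about 5 nM probe, 80 nM protein and 0.1 mg/mL tRNA, titrate unlabelled fragments from 10 nM to 2 µM. Include full-length and unrelated competitors as controls, then trim the best fragment in 10 nt steps, recombining primers for asymmetric cuts. Continue past a failure, since a severed helix can leave a strand that mispairs, and removing it may restore binding. Allow five weeks. Your protein supply is ample.

Spend the next month footprinting the end-labelled winner with RNase T1 and lead(II), using zero to 1 µM protein. Keep roughly 80 to 90% uncut, and run alkaline and denaturing T1 ladders alongside. Protection can also reflect refolding, so finish with mutations that disrupt the candidate stem and compensatory changes that restore it.

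If no fragment competes, the site may involve distant pairing, or the cuts may have changed the fold. In that case, use SHAPE on the whole RNA with and without protein, reading it on gels with two or three fluorescent primers. I'd skip sequencing, since one failed library would eat your schedule.

Refold every fragment identically and check it on a native gel first, because misfolding can look just like a missing site. Even one or two terminal nucleotides can sometimes support a distant hairpin, so if you need an exact end, finish in single-nucleotide steps where binding changes.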